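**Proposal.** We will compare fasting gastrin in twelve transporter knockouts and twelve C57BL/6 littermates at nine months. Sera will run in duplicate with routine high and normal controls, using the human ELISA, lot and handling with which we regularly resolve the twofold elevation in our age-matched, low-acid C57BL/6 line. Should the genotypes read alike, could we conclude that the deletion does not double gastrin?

**Review.** This would be a negative finding from an assay designed for another species. Such assays can overlook a target that differs where they bind it, and this may be why a human gastrin kit can miss real elevations in mice. The knockouts would then be wrongly called normal.

That requires an assay that responds inadequately to mouse gastrin in mouse serum. Yours already resolves a biological rise of the relevant size, with the same strain, age, lot and handling, so the concern does not apply.

Proceed as written. Once the routine controls pass, calculate the fold change from log concentrations, with a Welch confidence interval. If its upper limit lies below two, you may conclude that the deletion does not double fasting gastrin at this age.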